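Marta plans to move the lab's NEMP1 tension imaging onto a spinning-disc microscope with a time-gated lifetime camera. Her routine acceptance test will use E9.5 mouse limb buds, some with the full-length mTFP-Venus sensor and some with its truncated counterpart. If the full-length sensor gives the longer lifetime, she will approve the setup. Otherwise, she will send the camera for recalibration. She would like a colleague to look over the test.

This test would reject a good camera. In mouse limb bud, the NEMP1 sensor reads shorter than its truncated control, unlike most tension sensors, and relaxation shortens it further.

Marta should test the response instead. She needs both constructs in vehicle and in 5 µM Y-27632 for 1 h of roller culture, with matching localisation confirmed and donor-only embryos marking zero FRET. She should expect the sensor's mean to fall while the control's stays put, and on seeing that, approve the setup for relative comparisons within the sensor.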